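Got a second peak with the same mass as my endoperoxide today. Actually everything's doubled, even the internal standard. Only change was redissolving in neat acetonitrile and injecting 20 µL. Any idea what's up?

That's almost certainly peak splitting from the injection solvent. Neat acetonitrile is much stronger than the starting mobile phase on a reversed-phase run, so with 20 µL, part of each compound rides ahead in the solvent plug while the rest is retained normally. Since the internal standard doubled too, there's no reason to suspect a new isomer or a damaged endoperoxide.

Reinject 2 µL from the same vial, and the pairs should collapse into single peaks. If you need the signal, go back to your previous solvent or dilute with water to near your starting gradient composition. If the compound won't stay dissolved, use 50% methanol or acetonitrile and keep the injection to about 5 µL, or 2 to 3 µL on a 2.1 mm column. Spin after diluting, because precipitation will look like low yield.

Should the splitting persist with a small injection in weak solvent, suspect a partly blocked frit, a badly seated fitting or a void at the column head. Remake the inlet connection and replace the guard, then try another column.

Rerun today's samples before quantifying them, since split peaks integrate unreliably. If a second peak then remains only for the endoperoxide, that one would be worth investigating.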